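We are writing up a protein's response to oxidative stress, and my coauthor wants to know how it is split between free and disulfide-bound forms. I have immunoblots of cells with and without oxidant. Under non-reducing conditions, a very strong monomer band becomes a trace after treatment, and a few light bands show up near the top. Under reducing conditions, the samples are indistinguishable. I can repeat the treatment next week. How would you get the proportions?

What stands out is that a very strong band was replaced by only a few light ones. Much of the signal is unaccounted for, and most of your protein might still run as monomer, invisible to the antibody until reduced. Neither the drop in monomer nor the ratio of visible bands would then give the split. Your reducing blot cannot resolve this, since reduction in the tube frees bound protein and reveals hidden monomer at once.

Use next week's cells for a diagonal gel, so that the forms are already apart when you reduce them.

First, cap free thiols with 100 mM N-ethylmaleimide for five minutes, then lyse. Spike both lysates with ladder, which will trace the diagonal, and run two non-reducing lanes of each slowly. Transfer one pair immediately and record the fraction of monomer signal lost, L.

Next, slice out the other pair and reduce the strips. Begin at 500 mM DTT, 65 °C and 15 minutes, and vary the concentration to find where recovery plateaus. Restoring detection can take hundreds of millimolar. Set each strip horizontally on a fresh gel, cover it with reducing buffer, electrophorese, and immunoblot.

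Then read along the row at monomer height. The spot on the diagonal, D, was monomer all along. The other spots, summed as C, came from complexes. Weak spots may need extra exposure, but all values must be unsaturated and on one scale. The bound share is about C/(C + D). If untreated protein was entirely detectable monomer, L minus that share approximates the hidden pool.

Finally, verify that reduced lysates still show equal target levels, that the peroxiredoxin 1 dimer drops below the diagonal, and that N-ethylmaleimide does not itself dim the signal in reduced samples.

Present the split as approximate, because bulky complexes can fail to enter the gel. Masking is an inference from qualitative work on one protein, and its chemistry is unknown. A prominent D in your treated sample would indicate that it affects yours too.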